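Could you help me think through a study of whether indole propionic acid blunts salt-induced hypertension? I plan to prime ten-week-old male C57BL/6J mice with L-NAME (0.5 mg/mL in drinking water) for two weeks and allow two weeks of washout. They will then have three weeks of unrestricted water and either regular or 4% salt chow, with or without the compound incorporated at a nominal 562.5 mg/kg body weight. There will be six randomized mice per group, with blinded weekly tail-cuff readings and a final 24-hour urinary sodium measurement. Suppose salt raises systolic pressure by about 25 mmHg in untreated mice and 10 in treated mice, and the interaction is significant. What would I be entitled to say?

You could say that dietary indole propionic acid blunted the salt-induced rise in systolic pressure in L-NAME-primed male C57BL/6J mice, by about 15 mmHg, or roughly 60%. Report the confidence interval, because six mice per group will estimate the size only loosely.

The interaction is the right test, since it shows that the response to salt depends on treatment, beyond any general lowering of pressure. All groups share the priming and the stress of tail-cuff restraint, and randomization and blinding protect the comparison.

Since the compound is in the food, I did wonder whether treated mice might simply eat less salt. However, 4% chow supplies several times the usual amount, so a modest drop in appetite would still leave a heavy load. Explaining most of the rise would probably take marked food avoidance, which your urinary sodium would reveal, as excretion approximates intake by three weeks.

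Describe the dose as nominal and the effect as attenuation of developing hypertension. Whether it acts through the kidney, vessels or immune system is a subsequent question.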